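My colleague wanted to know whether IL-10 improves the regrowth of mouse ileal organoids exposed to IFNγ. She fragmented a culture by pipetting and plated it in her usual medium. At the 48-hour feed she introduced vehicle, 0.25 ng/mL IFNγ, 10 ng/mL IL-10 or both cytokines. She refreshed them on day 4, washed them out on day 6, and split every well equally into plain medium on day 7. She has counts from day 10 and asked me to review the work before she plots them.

The first thing most of us would do is normalize each count to vehicle, and that is correct for this experiment.

I would have objected if the cytokines had been in the medium poured over newly made fragments. Immediate IFNγ lowers establishment, immediate IL-10 raises it, and IL-10 does not rescue the early IFNγ toxicity. Counts would then mix responses to injury with effects on growth, which normalization cannot untangle. Preventing that takes a cytokine-free recovery, of at least 90 minutes for this IFNγ dose.

Her treatments began at the 48-hour feed, long after that sensitive period, and her second split went into plain medium. She also kept exposure to four days, the usual working choice given that five can reduce stem cells.

I recommend plotting the data as they stand. She should divide each group's day 10 count by the vehicle count, then compare the combination with IFNγ alone. The IL-10-only group will show whether any gain also occurs without IFNγ. Her schedule needs no change.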